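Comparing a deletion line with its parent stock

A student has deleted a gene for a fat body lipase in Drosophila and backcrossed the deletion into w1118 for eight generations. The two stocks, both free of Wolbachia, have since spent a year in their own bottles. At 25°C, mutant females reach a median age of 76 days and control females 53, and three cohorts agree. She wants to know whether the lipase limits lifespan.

Such numbers can arise when only the control carries a virus. Nora virus is common, usually symptomless, and passed through feces, so it persists in a stock through every repeat cohort. An infected control can make an isogenic mutant look 30–60% longer-lived. A median of 45–60 days is no reassurance, since healthy wild types can reach 70–90, depending on diet, sex, and background.

Before crediting the gene, allow at least two generations for cleaning.

1. Test both stocks for Nora virus by RT-qPCR, using flies at least three weeks old, a positive control, and a host reference gene.
2. If either is positive, soak embryos of both in 3% bleach for three minutes, then give two one-minute rinses in distilled water.
3. Let fresh food restore their bacteria. Never use feces from untested flies.
4. Retest descendants and each aged cohort, and handle clean stocks separately, because reinfection is easy.

Now repeat three independent cohorts. If the control catches up, the original gap does not show that the lipase limits lifespan. Evidence for Nora's cost is limited, and recovery alone cannot identify which microbe the bleach removed.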